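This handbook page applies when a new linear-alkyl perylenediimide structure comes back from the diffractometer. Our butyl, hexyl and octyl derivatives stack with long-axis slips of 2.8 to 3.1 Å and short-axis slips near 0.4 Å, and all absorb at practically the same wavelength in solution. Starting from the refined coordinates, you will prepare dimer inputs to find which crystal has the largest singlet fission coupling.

1. View the intact dimer, because these slips can put chain hydrogens over the neighbouring π core.
2. Keep chains through the contacting atoms, at least to ethyl, in their crystal orientation. Hydrogen and methyl caps both lose contacts that can raise or lower the coupling, by up to about twofold, while barely moving excitation energies.
3. Check each coupling against the full chain at an affordable level, lengthening the cap if needed, because evidence that ethyl suffices is thin.
4. Rank only differences well beyond that discrepancy, since truncation can reverse the order.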